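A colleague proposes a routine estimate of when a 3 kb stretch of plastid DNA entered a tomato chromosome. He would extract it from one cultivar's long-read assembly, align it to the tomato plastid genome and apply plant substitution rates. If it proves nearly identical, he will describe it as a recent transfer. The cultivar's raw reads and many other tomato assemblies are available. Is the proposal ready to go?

It needs a comparison across assemblies before any age is calculated. In pigs, certain nuclear insertions of mitochondrial DNA are about 2% diverged in some assemblies and about 10% in most, so they look much younger in the former. Whether plastid insertions behave this way is unsettled. If they do, his recent transfer could be an old one.

He should identify the locus by its nuclear flanks in many tomato assemblies, preferably made with different pipelines, and align all copies to a single plastid genome. Consistent identities would let him proceed with his calculation.

A copy several percentage points closer to the plastid calls for that plant's raw long reads. He should use only reads passing from unique flanks into the insertion, since unanchored reads could come from plastids themselves. If their consensus is more diverged than the assembly, his first option is to try dating it. If the two match, he should accept the sequence while remembering that all copies have one age. I would approve the proposal with these steps added and no date resting solely on an outlier.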